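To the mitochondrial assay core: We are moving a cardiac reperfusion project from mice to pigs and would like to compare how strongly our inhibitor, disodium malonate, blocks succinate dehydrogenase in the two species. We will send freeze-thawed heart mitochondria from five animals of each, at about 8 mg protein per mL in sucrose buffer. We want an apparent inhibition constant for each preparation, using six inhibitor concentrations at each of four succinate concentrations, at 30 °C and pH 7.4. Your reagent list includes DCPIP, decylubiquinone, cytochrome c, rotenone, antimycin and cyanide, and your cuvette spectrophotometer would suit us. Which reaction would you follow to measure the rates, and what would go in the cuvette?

Freeze-thawing leaves your mitochondria leaky, so succinate and malonate should reach the enzyme without transporters, and species differences in uptake should not intrude. Some enzyme will arrive with oxaloacetate bound at the site malonate occupies, but the usual warm preincubation with succinate releases it.

From succinate, electrons pass through the enzyme to quinone. Following them on to cytochrome c would bring in complex III, which could limit the rate differently in pig and mouse and disguise partial inhibition. Collecting them with decylubiquinone and DCPIP keeps the measurement close to your target.

The reduced quinone could instead feed complex III, but antimycin closes that route, and cyanide stops residual loss through the oxidase. Reverse flow into complex I needs a membrane potential that these samples lack, while rotenone limits contributions from endogenous NADH. Sample thiols can reduce DCPIP directly, but should contribute little with a few micrograms of protein. Fumarate could become malate and then inhibitory oxaloacetate, though hardly at all without added NAD. Malonate itself should not be consumed without ATP and CoA, and the carried-over sucrose is negligible.

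I would follow decylubiquinone-mediated DCPIP reduction at 600 nm. In 1 mL, use 25 mM potassium phosphate at pH 7.4, 1 mg/mL fatty-acid-free BSA, 60 µM DCPIP, 2 µM rotenone, 2 µM antimycin, 0.3 mM cyanide and about 10 µg protein. Preincubate for ten minutes at 30 °C with succinate at 0.2, 0.6, 2 or 6 mM, add malonate at 0, 3, 10, 30, 100 or 500 µM, allow two minutes, and start with 50 µM decylubiquinone. Fit each animal's steady early rates together to competitive inhibition, then compare the five constants per species. Subtract a blank containing saturating malonate, and check on one preparation per species that rates at the lowest succinate are linear with time and protein, which would expose incomplete activation. I am confident in this choice of reaction, and moderately sure that these concentrations will bracket both species' constants on the first attempt.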